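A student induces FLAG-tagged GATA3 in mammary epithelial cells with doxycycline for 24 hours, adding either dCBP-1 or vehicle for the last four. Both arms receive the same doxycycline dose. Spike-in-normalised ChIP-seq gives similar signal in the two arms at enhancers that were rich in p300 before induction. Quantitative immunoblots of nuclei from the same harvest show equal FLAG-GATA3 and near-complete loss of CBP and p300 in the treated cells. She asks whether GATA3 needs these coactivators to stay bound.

The signals can be compared directly. Such a comparison can mislead when CBP/p300 degradation, even briefly, raises expression of an inducible transgene, because extra protein may then hide weaker binding. Spike-ins do not correct this, and the inducer must be titrated separately in each arm until abundance matches. Here, however, nuclear GATA3 was already equal in the cells used for ChIP, so no titration is needed. With depletion verified, the student can conclude that CBP/p300 is largely dispensable for maintaining GATA3 occupancy at these enhancers over those four hours.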